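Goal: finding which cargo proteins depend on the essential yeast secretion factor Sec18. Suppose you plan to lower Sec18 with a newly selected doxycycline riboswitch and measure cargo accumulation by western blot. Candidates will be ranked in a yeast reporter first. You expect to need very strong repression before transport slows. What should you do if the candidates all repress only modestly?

Clones from a selection represent the RNAs that enriched well, which need not include the best regulator. Capture-SELEX supplies far more switches than column SELEX, but in at least one doxycycline library its typical clones give about threefold regulation in yeast while a roughly sevenfold switch stays too scarce to find. Poor hybridisation to the capture oligonucleotide is the leading explanation. Settling for a weak switch could make a Sec18-dependent cargo look independent.

Look in the freezer first. If you have late column pools, presort them for expression without drug and assay about 100 separate clones from each. A flat pooled response does not exclude a rare strong clone.

Then examine the beads. Add equal amounts of labelled RNA to two portions, using a reliably captured RNA for one and a known aptamer whose fold pairs up your docking sequence for the other. Similar retention points towards more capture input and screening.

If the folded RNA is retained far less, try a column selection alongside capture, and search rounds 6, 8 and 10 before building the Sec18 strain.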